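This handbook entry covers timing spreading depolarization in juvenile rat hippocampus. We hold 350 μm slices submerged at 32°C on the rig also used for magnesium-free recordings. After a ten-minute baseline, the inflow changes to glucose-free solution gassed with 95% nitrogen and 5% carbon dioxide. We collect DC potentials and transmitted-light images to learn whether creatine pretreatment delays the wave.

1. Check what induces the event. Submerged rat slices rarely produce spontaneous spreading depolarization in magnesium-free solution with 5 mM potassium, where seizure-like events dominate. This protocol uses oxygen–glucose deprivation, so that limitation does not apply.
2. Keep the rats and the chamber, because energy failure readily depolarizes this tissue.
3. Measure latency from solution arrival to the abrupt negative DC shift, using the optical wave to confirm the event.
4. Compare treated and control slices from each animal at matched temperature and flow, since both affect latency.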